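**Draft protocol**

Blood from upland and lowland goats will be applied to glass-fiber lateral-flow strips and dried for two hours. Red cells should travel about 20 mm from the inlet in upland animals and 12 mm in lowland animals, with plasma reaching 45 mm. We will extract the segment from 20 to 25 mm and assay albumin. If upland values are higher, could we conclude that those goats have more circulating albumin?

**Comments**

Not from this design. A window fixed to the surroundings can frame different parts of its subject, and those parts then get compared as though they were equivalent. In growing minipigs, skull remodelling can hide labelled brain sites that once lay inside a surgical opening, so the label seems to have failed.

Your segment touches the red cells in one herd and starts 8 mm away in the other. With human blood, that adjoining 5 mm can yield nearly twice as much protein per area as later sections. The mechanism is unknown and goats need checking, but I suspect a false upland excess.

1. Map consecutive 5 mm sections in triplicate strips from at least two goats per herd.
2. If the human pattern holds, discard the first 5 mm beyond the red cells and extract 5 to 20 mm whole.
3. Normalize to total protein only among each goat's replicates, preserving differences between animals.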